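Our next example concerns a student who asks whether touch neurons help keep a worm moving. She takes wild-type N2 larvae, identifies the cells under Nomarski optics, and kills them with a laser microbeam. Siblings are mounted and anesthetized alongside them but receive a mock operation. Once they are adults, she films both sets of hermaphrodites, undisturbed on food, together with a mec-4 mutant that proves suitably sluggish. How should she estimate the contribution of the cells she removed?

Ordinarily we subtract control sibling speed from ablated speed, which misleads if the controls are already impaired. That can happen with miniSOG in touch neurons, where expression alone may slow worms kept in darkness. Findings vary between laboratories, so with such a line you would first compare dark carriers with transgene-free animals.

But notice that her worms are wild type. There is no expressed tool to damage the baseline. She should go ahead and calculate operated minus mock-operated speed, with a confidence interval that allows for plate and day.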